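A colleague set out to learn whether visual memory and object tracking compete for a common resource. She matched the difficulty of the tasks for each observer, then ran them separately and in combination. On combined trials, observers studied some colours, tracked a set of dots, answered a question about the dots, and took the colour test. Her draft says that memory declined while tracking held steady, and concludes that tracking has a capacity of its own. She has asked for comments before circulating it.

The tracking begins and ends inside the memory delay. The colours must therefore outlast an entire second task, which observers may prioritise. That arrangement can load the cost onto memory even when difficulty is matched and the tracking answer comes first, so her conclusion does not follow. She should rerun with a common start, a common end and one response.

1. Calibrate dot speed and memory set size individually, since spare capacity hides costs. For each task, use about 50 widely spaced trials and 50 near threshold. Target 70% correct, which practice should lift to about 75%.
2. Display the coloured discs and ten black dots together for about 1.2 seconds, with five dots ringed as targets.
3. Remove the rings, whiten the discs and move the dots for several seconds. The discs stay visible and still, and all objects stay at least 2.5 degrees apart.
4. Halt the dots and present both probes at once. One dot is ringed and is a target half the time. The colours return, with one replaced by a new colour half the time.
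5. Only now select one question at random, so that neither answer can disturb the other.
6. Run single-task blocks with the same displays, saying which set to ignore. Gather roughly 250 responses per observer for each task, both alone and combined.
7. Fit each observer's logistic regression with task, load and their interaction. Each cost is logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)].

She should confirm that baselines are below ceiling and that individuals follow the group's direction. The design rests on few observers, and the contribution of timing has not been isolated from response count or target number. Costs in both tasks may also reflect competition at encoding. Separate encoding periods remain useful for questions about storage alone, but unharmed tracking is then weak evidence.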